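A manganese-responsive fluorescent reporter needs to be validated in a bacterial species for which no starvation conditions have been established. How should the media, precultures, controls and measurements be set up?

I'd use a defined, metal-depleted medium with a manganese titration, and check the reporter against cellular manganese measured independently. Establish this with wild type first, and don't require a growth defect, since many bacteria grow normally on very little manganese when iron is plentiful.

- For the medium, adapt a recipe that supports the species or a close relative. Treat the metal-free components with Chelex (about 10 g per litre for a few hours), remove the resin, readjust the pH and filter-sterilize into plastic. Restore high-purity magnesium, calcium and other trace metals, and compare low and replete iron, say 0.5 and 10 µM.
- Wash precultures twice and grow them for eight to ten generations without added manganese to dilute their stores. Inoculate from exponential phase at an OD600 of about 0.01.
- Test no added MnCl2 and a series from 10 nM to 100 µM, using three independent cultures. Exclude doses that are toxic or precipitate.
- Include medium blanks, a promoterless strain for background, a constitutive reporter for general effects on fluorescence and, ideally, a regulator deletion or mutated sensing element. Test iron, zinc and cobalt separately for specificity, especially iron, which often affects manganese regulators.
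- Follow OD and fluorescence in black, clear-bottomed plates with good aeration, which most fluorescent proteins need to mature. Compare background-corrected fluorescence per OD at matched density, and use flow cytometry to look for mixed populations.
- At low, middle and high doses, measure cellular manganese by ICP-MS after EDTA and then metal-free buffer washes. For a transcriptional reporter, check the native transcript by RT-qPCR too.

A convincing reporter tracks manganese dose, reverses on add-back and loses its response when the sensing element is disabled. Allow a few doublings for a stable fluorescent protein to dilute out.

If the response is flat, measure manganese in the finished medium before blaming the construct. Then try longer depletion, an uptake mutant or, failing those, an EDTA titration with individual metal add-backs.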